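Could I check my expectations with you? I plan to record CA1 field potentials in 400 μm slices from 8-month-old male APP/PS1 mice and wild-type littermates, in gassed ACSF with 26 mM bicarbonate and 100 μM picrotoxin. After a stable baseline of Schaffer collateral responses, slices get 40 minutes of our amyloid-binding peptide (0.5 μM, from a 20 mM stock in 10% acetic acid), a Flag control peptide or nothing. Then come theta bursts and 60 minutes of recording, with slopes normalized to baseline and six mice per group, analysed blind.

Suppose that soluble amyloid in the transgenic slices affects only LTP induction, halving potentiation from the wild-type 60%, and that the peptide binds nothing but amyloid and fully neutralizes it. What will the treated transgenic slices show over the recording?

The stock solvent deserves a check first, because acidification depresses synaptic transmission and NMDA receptor currents. Going from 20 mM to 0.5 μM is a 40,000-fold dilution. Since 10% acetic acid is about 1.7 M, the bath receives roughly 44 μM acid. Against 26 mM bicarbonate under continuous gassing, that shifts pH by around a thousandth of a unit. A meaningful effect would require millimolar acid, so neither the pH change nor the acetate should matter.

A second possibility is that the peptide moves the baseline before induction, making normalized potentiation misleading. This would require either an effect of amyloid on basal transmission or another target for the peptide, and the stated assumptions exclude both. Full neutralization likewise removes the question of penetration into the slice. Because amyloid is assumed to affect only induction, neutralizing it before the theta bursts is sufficient, with no lasting deficit left to repair.

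The treated transgenic slices should therefore stay near 100% of baseline throughout the 40 minutes of peptide exposure. Theta bursts should produce an immediate, larger rise that decays over the first several minutes and settles at about 160% of baseline, holding through the rest of the 60 minutes and overlapping the wild-type curve. Untreated and Flag-treated transgenic slices should settle near 130%, while wild-type slices should reach about 160% with or without peptide. The rescue will appear as roughly 30 percentage points of extra potentiation, visible only after induction.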